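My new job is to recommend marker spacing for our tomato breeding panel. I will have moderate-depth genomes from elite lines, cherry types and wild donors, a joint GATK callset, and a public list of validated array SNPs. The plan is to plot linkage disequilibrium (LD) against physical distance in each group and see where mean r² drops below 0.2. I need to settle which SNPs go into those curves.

A marker can be validated on an array and still be called badly from sequence reads. Roughly one in ten can fail ordinary hard filters, so I shouldn't hand the public list straight to variant quality score recalibration (VQSR).

In tomato, at least within one chromosome region, cleaning that list and raising its prior slightly gives closer agreement with a high-coverage, hard-filtered benchmark. For SNPs on which the methods disagree, LD decay follows the benchmark better than it does with uncleaned training or hard filtering alone. Most SNPs pass all three, so my overall curves may shift only a little. Still, decay is what I am being asked to measure.

First, I'll pull the validated sites out of our raw joint calls and drop every one with QD < 2, FS > 60, MQ < 40 or SOR > 3. This is the key step, and the values must come from our own reads.

Second, I'll give the survivors to VariantRecalibrator as both training and truth. The prior is 95%, entered as −10 log10(0.05), or about 13. My annotations will be DP, QD, FS, SOR, MQ, MQRankSum, ReadPosRankSum and InbreedingCoeff.

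Third, I'll run ApplyVQSR on the raw SNPs at the 99.9% tranche. I expect to keep somewhat more than hard filtering would.

Fourth, because cleaning might cost real variants in the wild donors, I'll rerun with the full marker list at the same prior and tranche. I'll compare local LD for SNPs unique to that run with LD for shared SNPs, matching allele frequency and missingness. If the extras are scarce or noisier, they stay out. If they are abundant and look as good, I'll have a few validated, mainly from wild donors, and include the extras if they hold up.

Unless that happens, I'll base the spacing on curves from the cleaned run.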